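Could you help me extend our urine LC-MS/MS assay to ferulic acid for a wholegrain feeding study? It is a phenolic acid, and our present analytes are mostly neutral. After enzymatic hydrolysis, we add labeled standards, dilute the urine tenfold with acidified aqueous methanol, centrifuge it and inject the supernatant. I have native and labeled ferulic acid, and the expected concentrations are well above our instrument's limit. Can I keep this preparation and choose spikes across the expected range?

The usual approach is to keep the existing preparation, and its flaw appears when a sorbent selectively loses the newcomer. Oasis HLB with an acidic wash and ethyl acetate elution can do that to phenolic acids. You inject diluted urine, however, so there is no sorbent to lose it on and none to compare.

Go ahead as proposed. Add labeled ferulic acid with your other standards, prepare low, middle and high spikes across the expected range, and account for the urine's background level. Then run your normal accuracy, precision and matrix effect checks.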